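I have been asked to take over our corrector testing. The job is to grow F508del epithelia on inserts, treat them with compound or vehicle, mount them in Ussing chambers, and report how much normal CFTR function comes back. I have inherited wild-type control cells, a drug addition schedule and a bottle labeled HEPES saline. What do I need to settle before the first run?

I need that bottle's recipe, because HEPES salines often lack phosphate. Without it, I could lose over half of a lumacaftor-rescued current, and other correctors suffer too. Wild-type current holds steady, so my controls would look fine while my percentages came out low.

I will put 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ in both baths, subtract their 4.9 mM potassium from the KCl, and set pH 7.4 at 37°C. Sodium must stay on the apical side for phosphate to help. Then I can compare CFTRinh-172-sensitive currents from treated, vehicle and wild-type inserts in identical solutions.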